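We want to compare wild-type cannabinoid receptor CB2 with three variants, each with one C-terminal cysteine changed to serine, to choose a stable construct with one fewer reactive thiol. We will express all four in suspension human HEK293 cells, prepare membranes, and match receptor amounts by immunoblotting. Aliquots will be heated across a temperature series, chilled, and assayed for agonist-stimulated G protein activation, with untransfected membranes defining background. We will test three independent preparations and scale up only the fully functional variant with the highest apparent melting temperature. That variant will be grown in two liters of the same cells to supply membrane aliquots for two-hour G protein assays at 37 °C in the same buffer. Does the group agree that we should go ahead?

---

Changing a cysteine to serine could alter expression, and a more abundant receptor might appear to survive heating better simply because it starts with more signal. You are matching receptor amounts, however, and each melting curve has its own starting activity for comparison. Immunoblots also count misfolded protein, but a variant with a serious folding defect should fail your requirement for full function. The same requirement covers the possibility that removing a C-terminal cysteine costs a palmitoylation site and weakens coupling.

Heating the membranes also heats their G proteins, so the loss of signal need not reflect CB2 unfolding. If the G proteins fail first, all four constructs could show similar apparent melting temperatures despite different intrinsic stabilities. That would matter if you were choosing a receptor for purification. Your product, though, is membranes from the same cells, used for G protein assays in the same buffer. If the receptor is the weak component, the screen will expose the poorer variants. If the G proteins are, the variants will tie, and you lose little by choosing any fully functional one. Either way, you are measuring the activity you need to preserve.

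A temperature ranking does not translate exactly into survival over two hours at 37 °C, since inactivation rates can depend differently on temperature. Still, these are conservative single substitutions near the tail of one protein, and they probably inactivate by the same route, so a large reversal in rank is unlikely. Picking the highest of three values may also flatter the winner slightly, but with three independent preparations, noise should mainly swap variants that are nearly equivalent anyway.

Yes, I agree that you should go ahead as planned. I am reasonably confident that this comparison will select a suitable construct for the membranes you intend to use.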